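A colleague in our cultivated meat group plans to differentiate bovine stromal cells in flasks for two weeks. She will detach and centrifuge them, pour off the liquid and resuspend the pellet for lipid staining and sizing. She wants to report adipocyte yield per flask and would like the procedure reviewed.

Pouring off the liquid unseen could discard part of the yield. Among mouse and human cultures, adipocytes float in some preparations and pellet in others, so she needs to check her bovine cells directly. She should spin a small portion, look for nucleated, fat-laden cells at the surface, in the liquid and in the sediment, and compare counts and sizes with a mixed, unspun portion. Approve the plan with this change: collect and wash any floating layer, retain a pellet containing adipocytes, and count both if they split.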